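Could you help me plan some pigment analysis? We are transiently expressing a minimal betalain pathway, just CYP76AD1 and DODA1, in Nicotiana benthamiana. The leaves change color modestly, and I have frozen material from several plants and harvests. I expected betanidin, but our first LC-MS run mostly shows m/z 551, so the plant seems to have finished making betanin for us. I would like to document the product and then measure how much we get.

Plan around gomphrenin I as the probable product. The plant does appear to have added glucose, but its enzyme likely uses position 6 of betanidin, whereas betanin carries glucose at position 5. Both give m/z 551 and absorb near 538 nm, so your present data cannot choose between them.

First, secure both standards, since everything else depends on them. Gomphrenin I can be isolated from Gomphrena globosa flowers, and beetroot extract marks betanin and isobetanin.

Next, get them separated on C18. Try 2–22% acetonitrile in 0.1% aqueous formic acid across 20 minutes. Run your different harvests in the same session, compare retention times, and confirm with individual spikes, looking for a peak that grows without dividing. Quantify only after that, because the gomphrenin I assignment has little independent support and needs verifying in your material.

Finally, infiltrate fresh leaves with a 5-O-glucosyltransferase as a third gene. This gives you a betanin control, and it is also the route to take if you want betanin itself and considerably more pigment.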